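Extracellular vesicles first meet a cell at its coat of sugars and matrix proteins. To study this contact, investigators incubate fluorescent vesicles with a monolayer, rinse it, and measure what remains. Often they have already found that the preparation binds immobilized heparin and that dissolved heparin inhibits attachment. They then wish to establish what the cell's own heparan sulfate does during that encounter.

The question is settled by removing heparan sulfate. Heparin is an unreliable substitute because it carries more sulfate and binds more partners. Even where it inhibits attachment, the native polymer may be a barrier, possibly through charge repulsion or by covering better sites, although neither mechanism is proven.

Design the measurement to accommodate a several-fold increase. When fibroblasts are both source and recipient, digestion of either surface can multiply binding by about 2 to 2.5. Detector settings optimized on controls may therefore saturate. Choose them on a digested sample, with a linear range of roughly 0.1 to 5 times control.

Treat cells and vesicles separately with heparinases I and III, verifying removal by immunostaining and ELISA, respectively. Repurify the vesicles, match counts, and allow one hour of binding at 4°C. Compare fluorescence per nucleus with paired mocks, using the geometric mean of the ratios. Reduced binding supports an attachment role, and enhanced binding supports a barrier.

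Laboratories report mixed outcomes, and heparan sulfate promotes uptake in some systems. Test every new combination of vesicle and cell.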